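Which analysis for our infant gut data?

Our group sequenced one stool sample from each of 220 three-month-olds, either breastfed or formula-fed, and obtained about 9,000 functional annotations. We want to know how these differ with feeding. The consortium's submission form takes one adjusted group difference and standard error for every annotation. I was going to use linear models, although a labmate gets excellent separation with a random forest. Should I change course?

Stay with linear models. Apply the consortium's normalization and transformation, then regress each annotation on feeding group and the agreed covariates, such as delivery mode and batch. Inspect residuals, flag annotations too sparse to fit, and submit every feeding coefficient with its standard error. Add Benjamini–Hochberg adjusted p-values if you make claims about individual functions.

Tables like yours need different care when the product is a consensus shortlist, made by trimming forest rankings at the knee and intersecting across splits. One miss then removes a feature, so SHAP may leave nothing where Gini, averaged over roughly 20 forests, keeps a usable set at much the same accuracy. Not every lab sees this, and anyone making such a list should compare the two on the same splits. Separation as good as your labmate's would also call for reviewing early pruning rounds, because a few features can maintain accuracy after other informative ones have gone.

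Your form, however, asks for an estimate for every annotation. Nothing competes for a place, and regression supplies exactly the quantities requested.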